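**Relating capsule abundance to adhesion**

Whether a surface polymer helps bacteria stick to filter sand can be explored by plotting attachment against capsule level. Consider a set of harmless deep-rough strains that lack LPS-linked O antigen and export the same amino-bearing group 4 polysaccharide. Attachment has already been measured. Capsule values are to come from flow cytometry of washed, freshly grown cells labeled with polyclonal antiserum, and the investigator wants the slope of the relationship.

That slope is meaningful only if the capsule survives sample preparation. Live staining can give low, scattered values, probably through shedding, and no general factor corrects them. Before any wash, therefore, agitate the cells overnight at room temperature in PBS with 0.5% formalin, at 2 × 10^7 cells/mL. Cross-linking through amino groups is thought to retain the polymer, which can remain recognizable to antiserum. Then wash, stain and plot means after subtracting secondary-only fluorescence. Because experience covers only one polymer, validate the treatment against live portions and polymer-negative cells first.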